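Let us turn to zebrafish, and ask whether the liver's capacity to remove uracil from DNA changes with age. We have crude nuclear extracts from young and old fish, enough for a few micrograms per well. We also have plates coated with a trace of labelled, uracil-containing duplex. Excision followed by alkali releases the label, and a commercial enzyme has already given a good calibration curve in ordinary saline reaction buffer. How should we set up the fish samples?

Put nonspecific DNA into the buffer from the very first plate. Begin with herring sperm DNA at 1 µg/ml, in samples and standards alike.

Why, when the calibration worked? The commercial enzyme arrives alone, whereas the fish enzyme arrives with a crowd of DNA-binding proteins. These probably occupy your trace of substrate unless you offer them a decoy. Activity then looks feeble, and beyond about half a microgram, more extract gives less cleavage. That threshold comes from limited work in cultured cells, so establish how liver behaves yourselves.

At your largest load, find the least competitor that maximizes cleavage and leaves the standards alone. Check access by following extract with excess pure glycosylase before alkali; cleavage should equal that in wells given no extract. Fit retained standard signal to y = A·exp(−Bx) + C, and obtain activity from x = −ln[(y − C)/A]/B, away from the plateau. Verify that lesion-free duplex survives, then compare ages only at loads where doubling the protein doubles the activity.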